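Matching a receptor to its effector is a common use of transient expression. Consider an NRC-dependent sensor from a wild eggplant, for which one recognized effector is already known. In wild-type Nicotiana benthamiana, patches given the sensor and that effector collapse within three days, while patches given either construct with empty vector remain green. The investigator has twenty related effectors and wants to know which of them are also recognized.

Screen these effectors in wild-type plants. Replacing the helpers, by supplying a quiet donor NRC in nrc2/3/4 plants, is needed when a transferred sensor activates the resident NRCs without an effector. Here the sensor with empty vector leaves tissue healthy, and its response to the known effector shows that the resident helpers support it.

Co-infiltrate the sensor with each candidate, starting at an OD600 of 0.2, and score on day three. Keep the empty-vector and known-effector controls, and check that each hit causes no death with an unrelated sensor.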